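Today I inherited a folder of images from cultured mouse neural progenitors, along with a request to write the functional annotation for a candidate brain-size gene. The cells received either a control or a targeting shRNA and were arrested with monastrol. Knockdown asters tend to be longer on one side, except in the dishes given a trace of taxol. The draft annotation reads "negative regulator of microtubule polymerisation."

If I approve that wording now, I could label an assembly factor as its opposite. Losing either kind of regulator may distort asters, and taxol rescue won't separate them. Another hairpin would only address specificity. For today I can write "implicated in spindle microtubule dynamics."

My worry comes from slender HeLa evidence, and labs don't all see the same thing, so I need to check what holds in progenitors.

I'll ask for an hour on ice followed by warm medium and timed fixations, then measure prometaphase spindle volumes in z-stacks. I want an unwarmed sample as well, because leftover microtubules could masquerade as quick growth. Sluggish recovery in the knockdown would point towards a protein that aids assembly.

I also need purified protein. Does it drive filament formation at a tubulin concentration where buffer and BSA do nothing, or hinder it where they permit assembly? Does more polymer survive chilling?

When those answers line up with regrowth, I'll add "positive" or "negative." Plus-end velocity stays out of the entry until we have EB3 movies of dividing cells.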